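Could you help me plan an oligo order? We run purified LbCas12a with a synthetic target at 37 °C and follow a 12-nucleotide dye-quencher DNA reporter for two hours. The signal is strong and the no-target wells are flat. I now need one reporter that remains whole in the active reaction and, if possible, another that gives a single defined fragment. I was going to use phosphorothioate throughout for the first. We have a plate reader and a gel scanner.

Change that first order. Activated LbCas12a still cuts reporters that are entirely phosphorothioate or entirely 2′-O-methyl. Expect less fluorescence than DNA gives, but enough to overstate your background or send you hunting for contamination.

1. Specify locked nucleic acid (LNA) at all twelve positions. Of these three chemistries, only complete LNA protects fully. A poor partial design can be about half digested within your run, and even a good one yields fragments after several hours.

2. Prepare a demanding test with 50 nM Cas12a, 50 nM guide and 20 nM target at 37 °C. Put the LNA and DNA reporters in separate wells at 200 nM, each with and without target, and read well past two hours.

3. Convert the readings to a cleaved fraction using (F − F0)/(Fmax − F0). F is the signal with target, F0 is that same reporter without target, and Fmax is an equal concentration of completely digested DNA reporter carrying the same labels. Your control should remain indistinguishable from zero as the DNA climbs.

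4. Repeat with 500 nM reporter, withdrawing aliquots over time. Heat each at 65 °C for 10 minutes and resolve them on 20 percent polyacrylamide with 8 M urea. The full-length band must persist without shorter products.

5. Use partial substitution for your defined fragment. The enzyme appears to trim from the 3′ end toward the 5′ end, and three LNAs in twelve nucleotides can favor one site. Try several arrangements around the desired cut, since moving one LNA a single position can change the product by a nucleotide. Size the products against an LNA-containing ladder at several times, because the first fragment may be shortened further.

This advice rests on a few short oligonucleotides, and results elsewhere are mixed, so let your own checks decide. If you keep a phosphorothioate or 2′-O-methyl reporter, measure its leak, as no general rate is established. Retest if you move to another Cas enzyme, longer or folded strands, or crude extracts.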